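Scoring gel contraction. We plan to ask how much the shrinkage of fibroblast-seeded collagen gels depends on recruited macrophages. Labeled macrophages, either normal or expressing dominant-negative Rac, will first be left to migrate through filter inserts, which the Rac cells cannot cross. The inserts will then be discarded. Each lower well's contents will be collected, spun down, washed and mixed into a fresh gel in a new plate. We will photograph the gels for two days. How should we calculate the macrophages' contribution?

A migration block leaves cells alive, and it can distort an estimate of dependence when they remain in the system, secreting and signaling. In fly embryos, for example, hemocytes trapped in the head can impair nerve cord condensation more than their removal does. Here the stalled cells leave with the insert before any gel is cast, and the wash removes the medium they conditioned. The Rac arm therefore gives gels without macrophages, and the ordinary comparison applies.

1. Cast all gels with the same volume, collagen concentration and fibroblast number, because each affects contraction. Process the lower-well contents identically, even when no pellet is visible.

2. Look at the macrophage label once the gels set. This routine check confirms that the normal arm received cells and the Rac arm did not, and it catches a torn filter.

3. Release every gel from its well wall at the same time after casting. Attached edges restrain shrinkage, so uneven release adds noise.

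4. Photograph the gels at release and at fixed times afterward, with a scale in view. Keep the magnification constant so that areas are comparable.

5. Outline each gel without knowing its group, to keep expectations out of the tracing. Calculate contraction as 1 − (current area / area at release).

6. Average the replicate gels within each arm, and repeat with independent cell preparations. Gels from one preparation share its quirks, so the preparation is the unit of replication.

7. Subtract mean contraction in the Rac arm from that in the normal arm for each preparation, which takes out what the fibroblasts do alone. To express this as a share, divide by contraction in the normal arm.

8. Give the mean difference with its confidence interval. It includes everything the macrophages do, so it cannot be assigned to one secreted product. Keep the two arms as planned, and report the difference as the macrophages' contribution in this assay.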